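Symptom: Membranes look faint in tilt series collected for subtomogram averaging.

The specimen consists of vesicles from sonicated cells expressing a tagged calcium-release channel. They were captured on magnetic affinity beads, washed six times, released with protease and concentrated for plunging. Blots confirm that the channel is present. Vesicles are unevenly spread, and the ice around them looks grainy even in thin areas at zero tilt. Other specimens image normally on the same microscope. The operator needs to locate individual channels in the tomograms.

Likely cause: Bead eluates can carry protease, stray proteins and fragments that probably add noise without being individually visible. Further washing cannot remove protease added afterwards, and centrifugal filters retain everything above their cutoff.

Remedy: Add gel filtration before plunging. Vesicles are excluded from the column's pores, so they leave first and the smaller material is delayed.

Keep the sample cold, bring it to 0.5 ml in a 100 kDa concentrator, and clarify for 2 minutes at 10,000g. Load a Superose 6 Increase 10/300 equilibrated with elution buffer. Collect the void peak, usually at 8.5–9 ml, reduce it to roughly 30 µl, and make grids at once. If the yield is low, look for tiny vesicles in subsequent fractions.

Verification: The fix rests on limited single-particle experience, so confirm it by imaging column input and void pool at equivalent vesicle concentration and ice thickness. Judge by contrast and spread. A trace dominated by the void does not show that the input was clean, because vesicles scatter light and exaggerate their own absorbance.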